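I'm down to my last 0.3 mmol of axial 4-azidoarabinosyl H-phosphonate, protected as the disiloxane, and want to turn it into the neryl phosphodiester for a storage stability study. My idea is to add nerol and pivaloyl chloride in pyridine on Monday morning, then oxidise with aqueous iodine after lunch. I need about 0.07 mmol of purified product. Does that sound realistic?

The quantity is realistic, but change the solvent to 2,6-lutidine and allow more time. When your sugar is coupled to octanol in pyridine and oxidised, a major by-product can be the N-glycosyl pyridinium salt, with solvent bonded to the anomeric carbon. I would not count on nerol to spare you that. Lutidine has a crowded, much less nucleophilic nitrogen and works with your alcohol.

On Monday, dissolve the sugar and 1.5 mmol of nerol in about 3 mL of dry lutidine. Add 0.75 mmol of pivaloyl chloride and leave it stirring at room temperature.

On Tuesday, check by ³¹P NMR, continuing until Wednesday if needed. Expect extra signals from by-products that carry pivaloyl instead of neryl.

Once coupling is finished, give it one hour at 0 °C with 0.45 mmol of iodine in 50:1 lutidine/water. Avoid a pyridine-based iodine stock, because the adduct could arise in either stage.

I can't promise more diester than pyridine would give, but the usual 30–40% means 0.09–0.12 mmol. That covers your study, so have dry lutidine ready for Monday.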